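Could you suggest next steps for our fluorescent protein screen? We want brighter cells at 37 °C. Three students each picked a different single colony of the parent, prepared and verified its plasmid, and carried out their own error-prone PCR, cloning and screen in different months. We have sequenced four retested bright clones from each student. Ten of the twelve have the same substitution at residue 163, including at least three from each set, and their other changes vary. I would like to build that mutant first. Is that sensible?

Yes, build it first. A recurring mutation can mislead when all the winners come from one library, because a minor template variant or early PCR error may have taken over that library before screening. Your students, however, started from separate template clones and made their libraries independently. One accident of ancestry cannot reasonably explain all three sets, so the recurrence is good evidence of a benefit. You need not delay construction to sequence unscreened colonies.

1. Align the twelve sequences to the parent, count identical clones within a library once, and rank substitutions by how many libraries and distinct winners contain them.

2. Introduce the change at 163 alone into a clonally purified, verified parent. Do the same for any runners-up, especially those that cluster in one region.

3. Transform fresh cells and compare replicate cultures with the parent at 37 °C, dividing fluorescence by cell density.

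4. If the single mutant is dimmer than your best original clone, add that clone's other changes one at a time to find the remaining gain.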